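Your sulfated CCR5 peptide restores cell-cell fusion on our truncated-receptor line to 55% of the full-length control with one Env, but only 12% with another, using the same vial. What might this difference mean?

The likeliest meaning is that the two Envs differ in how they depend on the CCR5 N-terminus. The sulfated segment binds near the base of V3 and the bridging sheet, while the V3 tip engages the receptor's pocket and extracellular loops. Your 12% Env may bind the free peptide more weakly, or make loop contacts too weakly or slowly to manage without a tethered N-terminus. Such strain differences are expected, and the 55% result argues against a bad vial.

Another possibility is that the second Env is less fusogenic overall, through lower expression, poorer cleavage or weaker CD4 use. Abundant full-length CCR5 can hide that by saturating the assay, while the less efficient rescued receptor exposes it.

Before interpreting either number, check each Env on the truncated line without peptide. Some Envs use truncated CCR5 unaided, so part of the 55% may not be rescue at all. If either might use CXCR4 and your cells carry it, include AMD3100.

The most informative next experiment is a side-by-side peptide titration, from zero to about 400 µM, read at an early time when the full-length controls are still rising. If the weaker Env catches up at high doses, lower peptide affinity is the likely explanation. If it levels off at a lower plateau, suspect its loop contacts or a later triggering step. Include unsulfated peptide at the top dose to confirm specificity.

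Test for slow assembly too. Longer incubation at 37°C can miss it, probably because Env inactivates first. Hold the cells for two hours at about 27°C (18°C for full-length CCR5), confirm they haven't fused, then give two hours at 37°C. Keep 200 µM peptide present from mixing onward, since the slow receptor engagement appears to require it. Not every Env will gain, but if the weaker one catches up, the gap is largely kinetic.

Alongside that, compare surface Env by flow cytometry and reduce the stronger Env's DNA until both give similar, unsaturated fusion on full-length CCR5. If the gap closes, general fusion efficiency explains much of it.

If it persists, you have a real difference in coreceptor use, and swapping V3 between the Envs is the best first step towards mapping it. For a routine assay, just use the 55% Env, provided its signal depends on the peptide.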